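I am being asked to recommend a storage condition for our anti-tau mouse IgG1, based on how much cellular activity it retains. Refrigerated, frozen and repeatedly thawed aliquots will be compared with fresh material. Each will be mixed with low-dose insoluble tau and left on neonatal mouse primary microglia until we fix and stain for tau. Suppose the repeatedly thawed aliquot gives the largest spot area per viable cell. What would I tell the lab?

A quick report would say that thawing does no harm, and I might end up endorsing the condition that damages the antibody most. Working IgG1 antibodies leave these microglia with less tau staining, around a third to two-thirds of control. For one antibody, loss of Fcγ receptor engagement is known to send staining to about twice control. A bright aliquot could thus be a failing one, although the image wouldn't tell me what had failed.

I need the direction settled before I assess storage. I'll test fresh antibody complexes with and without about 3 µg/ml anti-CD16/CD32, added 90 minutes ahead and again with the complexes. Brighter cells under blockade would confirm that I mustn't equate signal with retained activity.

Each cell preparation also needs a matched isotype control. I'll calculate (isotype − aliquot) ÷ isotype and record it as net lowering of staining, since one endpoint can't separate entry from loss. My recommendation will be the storage condition that best preserves the fresh antibody's lowering.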